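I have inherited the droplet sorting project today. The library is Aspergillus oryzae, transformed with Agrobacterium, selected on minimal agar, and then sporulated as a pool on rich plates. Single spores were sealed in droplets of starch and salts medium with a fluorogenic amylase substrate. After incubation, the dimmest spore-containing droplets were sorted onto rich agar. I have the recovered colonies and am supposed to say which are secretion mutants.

Calling them all secretion mutants would mislabel any spore that simply starved. I cannot trust minimal selection to have removed auxotrophs, since bacteria and untransformed hyphae might have fed them, though that is conjecture. Alone in droplets, nearly all would stay dim, so our sorter would collect them.

I will make bacteria-free single-spore stocks, then put equal washed inocula into separate wells of rich, minimal and droplet media, with the parent for comparison. Anything needing rich medium gets nutrient supplements. If growth and amylase both return, I will record a nutritional defect.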